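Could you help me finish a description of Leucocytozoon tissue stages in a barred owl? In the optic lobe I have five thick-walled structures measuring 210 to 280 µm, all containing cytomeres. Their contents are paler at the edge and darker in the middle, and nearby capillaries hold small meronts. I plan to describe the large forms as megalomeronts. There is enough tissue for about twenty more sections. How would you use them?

Large walled forms develop either within one enormously enlarged host cell or through many small meronts filling a vessel. Their dimensions overlap, so measurement cannot separate them. Your color gradient would fit young meronts lying around mature ones, which makes testing the wall the priority.

Cut consecutive 2 µm sections at several levels, allotting them to H&E, alpha-smooth muscle actin and hybridization. Use separate genus probes, since Haemoproteus megalomeronts lack the enlarged host nucleus, or central body, that you will be seeking.

For actin, heat sections in pH 6 citrate for 20 minutes at 97 °C. Incubate with clone 1A4 for 30 minutes, starting at 1:500 and adjusting against normal vessels on the slide.

Next, trace each wall, looking for a host cell lining, erythrocytes within an unruptured outline, and branches joining those infected capillaries. Actin alone is insufficient because some capsules express it.

Where labeling and vascular architecture coincide, describe an intravascular meront cluster and note any blockage. Reserve "megalomeront" for a single cell with a central body, and leave the others undetermined. Experience with this approach is sparse, so check that your levels agree.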